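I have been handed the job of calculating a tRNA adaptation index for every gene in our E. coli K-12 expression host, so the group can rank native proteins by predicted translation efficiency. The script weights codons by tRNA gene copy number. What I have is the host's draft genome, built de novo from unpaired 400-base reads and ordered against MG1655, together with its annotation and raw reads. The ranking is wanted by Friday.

Before feeding in copy numbers, I need to ask what this draft can contain. I expect only about half of the reference's 86 tRNA genes. Tandem arrays that break contigs usually disappear completely, as do most rRNA operon tRNAs, so some abundant tRNAs could score zero. Doubling the counts cannot repair such uneven losses, and deeper sequencing with these reads would not help.

I will align the draft to MG1655, use reference copy numbers for loci missing at repeat breaks, and label those as assumed. Any isolated tRNA missing from unique sequence gets checked against the reads first.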